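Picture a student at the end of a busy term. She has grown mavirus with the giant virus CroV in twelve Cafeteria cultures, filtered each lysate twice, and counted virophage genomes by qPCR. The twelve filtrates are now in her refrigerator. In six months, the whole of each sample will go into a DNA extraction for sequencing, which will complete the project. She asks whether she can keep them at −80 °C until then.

Yes, she can. Freezing becomes a problem when you need to grow the virophage again, because free mavirus particles reportedly lose their infectivity. In that case, you would let it integrate, without CroV, into a host lacking inducible virophages, freeze cloned carrier cells, and recover it later by adding CroV. But notice where her samples are going. Every drop is for DNA extraction, and a particle need not be infectious to yield readable DNA. She should label the tubes, freeze them as usual, and thaw them once, on the day of extraction.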